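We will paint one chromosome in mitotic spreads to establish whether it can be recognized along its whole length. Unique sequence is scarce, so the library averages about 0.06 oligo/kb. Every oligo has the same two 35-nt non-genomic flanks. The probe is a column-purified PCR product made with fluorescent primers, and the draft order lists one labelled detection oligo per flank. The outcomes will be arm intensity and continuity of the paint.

A hasty analysis could score dim regions as unpaintable when half the probe's binding sites were simply empty. Both PCR strands hybridize, presenting four different flanks. We will therefore use four secondaries labelled at both ends: both flank sequences and both reverse complements. They will be denatured with the probe and hybridized in one step. Some may pair in solution, but painting should still be brighter, with the ceiling rising from three to five dyes per strand. Because supporting evidence is narrow, we will compare zero, two and four secondaries at identical exposure.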